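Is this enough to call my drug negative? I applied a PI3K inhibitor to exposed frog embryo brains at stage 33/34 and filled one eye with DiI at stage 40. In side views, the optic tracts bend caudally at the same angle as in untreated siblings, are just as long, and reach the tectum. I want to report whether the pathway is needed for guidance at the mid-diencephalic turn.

Not yet. Many axons can halt at the bend while the rest carry on, giving you normal angles, lengths and arrival. Look for a tract that thins afterward.

On blinded images of every well-filled brain, divide the greatest width beyond the turn by the width at the turn, measuring perpendicular to the tract with fixed edge rules. Compare with the siblings, which should be near 1. A lower ratio, with endings clustered at the bend, indicates partial stalling. Check both widths, since spreading at the bend also lowers the ratio.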